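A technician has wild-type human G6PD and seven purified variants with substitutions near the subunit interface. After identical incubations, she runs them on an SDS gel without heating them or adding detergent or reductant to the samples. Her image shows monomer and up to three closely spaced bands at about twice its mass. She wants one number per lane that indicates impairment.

Band intensity reflects what survives electrophoresis. Functional G6PD largely separates, yielding about 70% monomer. Impaired structural NADP+ binding produces dysfunctional dimers that resist separation and travel slowly. Total dimer can therefore rise as function falls.

The defect moves signal from the monomer, M, into the top dimer band, T. Measure these and the middle and bottom bands, C and B, separately above background. Dividing each by their sum cancels loading, so the indicator is T/(T + C + B + M). Values above wild type suggest impairment. Because findings vary across labs, verify this with activity assays.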